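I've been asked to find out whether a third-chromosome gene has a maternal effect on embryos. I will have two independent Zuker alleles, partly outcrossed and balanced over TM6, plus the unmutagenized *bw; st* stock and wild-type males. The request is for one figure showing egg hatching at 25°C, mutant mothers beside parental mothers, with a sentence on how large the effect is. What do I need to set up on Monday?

The size of the effect will depend on which bar I put next to the mutant. Zuker *bw; st* mothers can hatch only half or so of their eggs, and partly outcrossed mutant/TM6 mothers hatch better than four-fifths. That is about 30 points of difference from the choice of control alone, and hatch counts cannot tell me which answer is right.

So I need both controls, with all females mated to the same wild-type stock. I'll score 300 to 400 eggs per genotype across several collections, after 48 hours at 25°C, and inspect the controls before the mutants. If both hatch well, the requested figure will do.

If the parent is low, I'll fix at least 150 eggs per cross after 50 and 90 minutes. They go into 0.1 μg/ml DAPI, with a sperm tail marker to identify unfertilized eggs, and then 90% glycerol overnight at 4°C. Through cycle 8 I can count nuclei and use cycle ≈ 1 + log2(nuclei), so sixteen nuclei means cycle 5. Later stages I'll estimate from peripheral nuclei.

Ordinal logistic regression is a workable choice for comparing each allele and the two controls. I'll order the three pairwise P values from smallest to largest, hold them against 0.0167, 0.025 and 0.05, and stop when one fails.

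The important part is doing this twice, once on all eggs and once after taking out, from every genotype, those that have not completed cycle 1. In this parent stock, that removes the staging difference between controls, and a later mutant delay still shows. Both analyses go in the figure, with the fractions removed.

I'll be blind to mutant effects at or before cycle 1, and I won't be able to say how much hatching loss belongs to the mutation. If the controls stay different or the lag goes away, I'll try outcrossing and repeat. If both alleles trail two matching controls, I'll report the delay and start transgenic rescue.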